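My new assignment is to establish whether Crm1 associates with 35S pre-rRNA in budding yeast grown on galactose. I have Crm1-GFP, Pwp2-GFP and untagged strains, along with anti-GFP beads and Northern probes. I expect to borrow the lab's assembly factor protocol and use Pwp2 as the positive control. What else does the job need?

Ordinarily I would run everything in Tris/acetate/magnesium/Triton buffer, but Pwp2 works there even when Crm1 yields no pre-ribosomes. My positive control could falsely reassure me. I need Crm1's own cargoes, 20S and 27S, plus a bait Western.

If I see bait alone, my first move is the whole phosphate recipe: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. Crm1-GFP needs no added Ran to recover 35S, 27S and 20S in it. It is plausible that this mixture keeps Ran loaded with GTP, and also plausible that the Tris mixture knocks Crm1 off regardless of Ran.

I will split tagged and untagged extracts between the buffers and compare at similar bait levels. Pwp2 becomes my specificity control, as in phosphate it recovers 35S and 23S without 20S, 27S or 25S. I will judge 35S only in a buffer where Crm1 enriches 20S and 27S.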